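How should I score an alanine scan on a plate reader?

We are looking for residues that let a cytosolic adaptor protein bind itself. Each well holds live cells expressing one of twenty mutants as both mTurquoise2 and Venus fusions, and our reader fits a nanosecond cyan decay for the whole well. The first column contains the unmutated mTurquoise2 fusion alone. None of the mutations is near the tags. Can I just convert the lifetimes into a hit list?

Add mTurquoise2-only wells for every mutant, and read them alongside the two-color wells in each run. Score each mutant as E = 1 − τ(both colors)/τ(its own donor alone), using amplitude-weighted lifetimes and comparable expression.

A well-behaved protein mutated far from its tag can still show a donor lifetime change as large as the quenching you seek. Against your first column, a lengthened baseline would masquerade as lost binding, whatever instrument records it. Nobody knows how widespread this is, so share a reference only once the baselines agree to well within your hit threshold.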